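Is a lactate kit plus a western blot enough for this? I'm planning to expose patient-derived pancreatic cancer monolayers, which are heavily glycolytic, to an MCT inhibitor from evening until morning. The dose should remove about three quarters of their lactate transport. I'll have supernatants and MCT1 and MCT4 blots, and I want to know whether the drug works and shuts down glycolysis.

Those are separate questions. In cultures like yours, that much inhibition barely dents overnight lactate release. One possible reason is that lactate piles up and pushes more through the unblocked carriers. Experience varies from lab to lab, and osteosarcoma and breast lines can stay suppressed, so run your kit on a full time course against vehicle.

Blots won't tell you whether the carriers function. For that, add a pH dye, soak the cells in 30 mM lactate for five minutes and wash it away fast (25 milliseconds works), with inhibitor in both solutions. Then calculate:

Permeability = initial pH slope × intrinsic buffering capacity / (internal protons × internal lactate).

Use concentrations, with internal lactate = 30 mM × 10^(internal pH − loading pH). Do this evening and morning, as permeability might rebound.

If release drops, look at cell number, cytoplasmic pH and the response to added L-lactate at matched pH before calling export the bottleneck. If release holds and permeability remains low, say that the drug works and glycolysis carries on.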